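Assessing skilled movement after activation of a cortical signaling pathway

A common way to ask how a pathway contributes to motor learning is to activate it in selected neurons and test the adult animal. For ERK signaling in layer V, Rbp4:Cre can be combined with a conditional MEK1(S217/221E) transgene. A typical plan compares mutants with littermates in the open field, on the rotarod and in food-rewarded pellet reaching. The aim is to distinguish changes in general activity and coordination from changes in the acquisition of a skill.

Rbp4:Cre also recombines in the liver. These mutants reach adulthood, but their livers are enlarged, and there is anecdotal evidence that the mild food restriction customary for reaching can be accompanied by illness and death. The cause is unresolved, as is the protective value of keeping weight above roughly 90% of baseline.

The most important adjustment is to withhold food for only 2-4 hours before one daily 5-minute reaching session. Both genotypes learn over five days on this regimen. It is an inexpensive precaution, although a survival advantage has yet to be shown.

Begin by recording weight, condition and survival in freely fed mutants and littermates at testing age. Define humane endpoints in advance. Then start healthy animals on a 2-hour fast, returning food after testing. Apply the same timing to controls and to every line being compared directly. Look each day for stable weight, good condition and enough reaches to score.

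The other tests also need careful reading. Mutants perform normally on the rotarod, but travel less in the open field and spend less time in its center. Liver disease is one untested explanation for the inactivity, and a neural or anxiety-related change is another. Check for liver recombination and weigh livers from scheduled culls before interpreting it. If the conclusion depends on assigning the inactivity to layer V, next try a brain-restricted manipulation such as local viral delivery, which has not yet been tested for this purpose.

This guidance derives from a CAG-driven transgene on a mixed background, with restriction experience in males only. Females, other backgrounds, other activating RAS-ERK alleles and other layer V drivers may or may not behave similarly, and should be monitored.

When mutants remain healthy and reach readily, retain the short fast. When they sicken on it or on unrestricted food, stop fasting them and move to brain-restricted targeting or, as an unproven alternative, younger animals.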